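How do you count cells that won't stay put? Certain immune cells cling to the open inner surfaces of the developing mouse brain, and ordinary preparation for microscopy dislodges them, leaving deceptively bare patches. Microscopists protect them by sealing each slice in gel before staining. Their difficulty is a widespread one, since whatever merely rests on a surface may be moved by the next thing done to it.

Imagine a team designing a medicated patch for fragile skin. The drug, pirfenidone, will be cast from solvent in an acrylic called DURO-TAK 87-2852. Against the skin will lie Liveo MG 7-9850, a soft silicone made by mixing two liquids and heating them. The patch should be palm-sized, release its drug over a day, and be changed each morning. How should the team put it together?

Every morning, a thin layer will be asked to stay on its support while something drags it the other way. The silicone is in the position of those immune cells, with acrylic for the brain surface and peeling for the laboratory handling. It is tempting to make the silicone sheet separately and press it on, but it can then stay on the patient while the rest comes away. The probable reason is that the finished gel is as easy to peel from acrylic as from skin.

A protective covering is no use here, because the sticky face must stay exposed. The team should instead spread the silicone on the acrylic while it is still liquid, and heat it there for 20 minutes at 80 °C. Lingering solvent can interfere with setting, so the acrylic must first be dried until less than 1% remains. Thin coats are also risky: 10 milligrams per square centimetre is on the edge, and 15 to 20 is a better start. A few samples should be stuck down and peeled to check for residue before a whole batch is made.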